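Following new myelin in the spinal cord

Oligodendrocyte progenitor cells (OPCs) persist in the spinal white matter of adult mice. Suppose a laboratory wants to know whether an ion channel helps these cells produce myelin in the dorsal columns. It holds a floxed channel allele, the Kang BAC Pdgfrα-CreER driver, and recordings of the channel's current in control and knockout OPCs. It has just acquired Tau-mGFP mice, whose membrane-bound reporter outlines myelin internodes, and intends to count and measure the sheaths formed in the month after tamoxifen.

The most important decision is which driver to cross to the reporter. Keeping the Kang line seems sensible, since it recombines about 90% of OPCs and is specific with Rosa26-YFP. With Tau-mGFP, however, it can spread GFP across the CNS, hiding individual cells at both one week and one month. A single tamoxifen dose does not avoid this. The evidence is limited and the cause unknown, so inspect your own tissue early.

1. Cross Tau-mGFP to the Rivers Pdgfrα-CreERT2 line, which recombines about half of OPCs at other loci. Verify its origin, because the two names are easily confused.

2. Stain pilot cords for GFP and PDGFRα at days 7 and 30, including vehicle-treated and Cre-negative animals. Breed cohorts only if single lineage cells can be resolved.

3. Expect GFP in some OPCs as well as their progeny. Score PDGFRα-positive cells as OPCs, PDGFRα-negative cells without internodes as premyelinating, and cells with internodes as myelinating. Establish that both genotypes have a similar fraction of OPCs labeled before comparing fates or sheaths.

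4. Estimate deletion from the recordings, because GFP does not prove that the gene is lost. The Rivers deleted fraction is approximately (mean current reduction with Rivers ÷ mean current reduction with Kang) × the Kang deleted fraction. If only half the cells lose the channel, a real effect may be diluted.

5. Confirm the outcome, especially a negative one, in Kang mice without Tau-mGFP. Supply EdU at 0.2 mg/mL in drinking water from day 7 for about 24 days. Check that nearly all spinal OPCs have incorporated it, then compare the density of new oligodendrocytes positive for both EdU and CC1. Use the Kang driver for OPC density and survival measurements as well.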